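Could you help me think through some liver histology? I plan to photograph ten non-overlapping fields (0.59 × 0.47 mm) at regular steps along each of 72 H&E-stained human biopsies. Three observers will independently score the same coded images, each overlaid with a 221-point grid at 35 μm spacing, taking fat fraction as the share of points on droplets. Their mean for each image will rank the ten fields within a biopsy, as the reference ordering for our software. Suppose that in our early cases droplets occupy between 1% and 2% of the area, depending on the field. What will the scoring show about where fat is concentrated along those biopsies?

The first thing to work out is how many points will land on fat. At 1% to 2% of 221 points, you expect only about 2.2 hits in the leanest field and 4.4 in the fattest. For droplets well below the grid spacing, chance placement gives a standard deviation of roughly 1.5 to 2 hits, or about 0.8 percentage points. The estimate is unbiased, but its error in one field is nearly as large as your whole range.

If the true fractions are spread evenly between 1% and 2%, their standard deviation is about 0.3 percentage points. Real differences would then explain only about a tenth of the variance in scores, giving a correlation with the truth of roughly 0.3 to 0.4. Droplets approaching 35 μm across would be sampled more reliably by a regular grid, but even then the error would be comparable to the real variation.

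Averaging three observers won't remove this error, because they all inspect the same points on the same images. They may agree almost perfectly while sharing the same accidental hits and misses. Likewise, having 72 biopsies does nothing to improve the ordering within any one of them.

The scoring will therefore show apparent peaks and troughs, typically from about 0% to 3%, with many ties, and these will mostly reflect where the grid fell. It won't reliably locate the fat, and accurate software would look poor against that ranking. Pooling all ten fields does give a usable biopsy average, with a counting error of roughly 0.26 percentage points. For the reference ordering, have the observers outline the droplets and measure their area, which should be manageable with so little fat. Alternatively, use a much denser grid, around 5 μm spacing or 11,000 points per field, check that shifting it preserves the order, and treat nearly equal fields as ties.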